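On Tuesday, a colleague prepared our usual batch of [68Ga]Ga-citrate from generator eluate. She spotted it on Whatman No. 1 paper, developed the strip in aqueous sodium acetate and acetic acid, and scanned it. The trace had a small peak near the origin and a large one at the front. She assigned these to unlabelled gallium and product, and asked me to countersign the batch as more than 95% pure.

I cannot sign on this trace. On paper in acetate, free gallium can split between Rf 0.2 and 0.95, and the faster portion lies beneath the product. If half migrated, a 90% pure batch would read 95%, however carefully she integrated.

She should repeat the test on iTLC-SG, using 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Free gallium should then stay near Rf 0.1 while the product reaches 0.9. Laboratories report mixed results, so she must first run eluate and product separately. The eluate must give a single peak near the origin and nothing in the product region.

She can then divide the batch scan at the baseline around Rf 0.5. After background and decay correction, purity (%) is 100 × product counts / total counts.

I also want a second iTLC-SG strip developed in acid-citrate-dextrose solution A. Both soluble forms run to the front, so the percentage at the origin is colloid. The acetate strip should already count this as impurity, so she should not deduct it again.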